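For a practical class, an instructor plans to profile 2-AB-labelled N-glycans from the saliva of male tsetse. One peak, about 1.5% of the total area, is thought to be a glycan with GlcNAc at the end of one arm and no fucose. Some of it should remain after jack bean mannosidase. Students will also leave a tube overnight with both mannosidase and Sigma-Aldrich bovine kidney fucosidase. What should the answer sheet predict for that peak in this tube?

Predict that the peak may well vanish, and require a separate glucosaminidase digest and a mass measurement before anyone calls it fucosylated.

The reasoning starts with mannosidase, which works inward from exposed mannose residues. Terminal GlcNAc shields its arm and prevents complete digestion. On paper, adding fucosidase to a glycan without fucose should change nothing. In practice, minor tsetse glycans of this kind disappear in the combined overnight incubation. The likely explanation is a trace of β-N-acetylglucosaminidase in the kidney preparation, which would take off the shield.

Thus a fucosylated glycan and a fucose-free one can leave the same gap in the trace, and telling them apart takes other observations. Glucosaminidase alone, compared with an undigested control, removes the peak if it ends in GlcNAc. Since that says nothing about fucose elsewhere, the undigested mass must supply the composition, with GlcNAc counting for 203 Da and fucose for 146 Da.

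Add both measurements to the practical, and accept "fucosylated" as an answer only when the composition supports it.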